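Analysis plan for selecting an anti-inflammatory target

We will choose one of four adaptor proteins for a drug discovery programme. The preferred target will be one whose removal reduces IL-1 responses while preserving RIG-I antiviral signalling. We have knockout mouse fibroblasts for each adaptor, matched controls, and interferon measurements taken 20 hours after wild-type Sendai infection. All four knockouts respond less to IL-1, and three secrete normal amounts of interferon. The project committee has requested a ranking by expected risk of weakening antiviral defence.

A ranking made now could label a RIG-I contributor as safe, because wild-type Sendai can mask partial losses. Such masking is documented for only one adaptor, so we will test each candidate directly. We will compare wild-type and established C- or V-deficient Sendai at matched doses and times, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Alongside secreted interferon, we will measure IL-6 for NF-κB, early non-α4 IFNα transcripts for IRF7, IRF3 dimers and viral load. Rescuable defects will lower a target's rank. Only consistently normal responses will count as preserved signalling in fibroblasts.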